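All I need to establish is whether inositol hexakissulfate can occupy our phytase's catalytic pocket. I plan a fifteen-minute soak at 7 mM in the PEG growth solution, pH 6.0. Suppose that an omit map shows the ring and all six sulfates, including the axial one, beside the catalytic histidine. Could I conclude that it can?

You would be trying a ligand under conditions selected for something else, which tends to understate what it can do. Such mimics can be about a hundredfold less potent 2.5 pH units from where they work well, and go unseen where the substrate binds. With an empty pocket, you would need to measure inhibition against pH and soak again at the best value.

That error works by removing density, however, and your supposed map contains the whole molecule. An unfavourable pH cannot create a ring with six substituents, and neither can a stray sulfate ion. Binding may well be stronger elsewhere, but your answer would be the same. Build the ligand, refine normally and report that it occupies the pocket.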